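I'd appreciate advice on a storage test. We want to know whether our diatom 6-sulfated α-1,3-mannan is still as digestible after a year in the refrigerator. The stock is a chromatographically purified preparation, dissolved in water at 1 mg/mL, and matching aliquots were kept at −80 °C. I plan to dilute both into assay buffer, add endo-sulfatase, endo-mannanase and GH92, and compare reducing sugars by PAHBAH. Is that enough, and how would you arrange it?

Your stock has already been chromatographically purified, so you can digest it directly. These enzymes can fail on exudate that has only been concentrated and desalted, where other secreted polymers remain with the mannan. That material needs anion exchange first. Yours is past that stage, and another column would just cost you sample.

Prepare matching dilution series from the refrigerated and frozen aliquots in 10 mM MOPS at pH 7.5, with 0.5 M NaCl and sea salts. Add each enzyme at 0.01–0.1 mg/mL from one master mix, and incubate triplicates together until the signal levels off. Give each stock its own heat-inactivated control, since breakdown during storage could raise its background.

PAHBAH suits this job because it responds to mannose-6-sulfate, the main product. You would need an additional exo-acting sulfatase only if you were measuring free mannose.

Subtract the controls, plot signal against nominal mannan mass, and divide the refrigerated slope by the frozen slope. A ratio near one means that digestible mannan has been preserved, and a clearly lower ratio indicates a loss.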